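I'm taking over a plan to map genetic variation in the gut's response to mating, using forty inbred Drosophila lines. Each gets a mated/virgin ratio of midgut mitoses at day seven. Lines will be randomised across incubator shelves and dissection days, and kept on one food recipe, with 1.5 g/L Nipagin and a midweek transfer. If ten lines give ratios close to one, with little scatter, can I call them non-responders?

Batch effects are what everyone fears in a screen, but the randomisation keeps shelves and days from tracking genotype. I'm more interested in the denominator. It comes from animals whose surroundings develop differently precisely because they weren't treated. Where that difference acts on the trait being measured, it shifts every affected replicate in the same direction, and close agreement says nothing about whether the baseline is sound.

In every line, virgin vials will be the ones without larvae, and so probably the ones where microbes spread most freely. Microbial stress can multiply mitoses enough to rival mating. A line with overgrown virgin food could respond perfectly well and still score one. I might end up mapping which stocks foul their vials while believing that I was mapping reproductive physiology.

I couldn't call them non-responders yet, because virgin vials can become slimy on this recipe and erase the apparent effect of mating. I'll log each surface at transfer and at dissection, decide now to exclude filmed vials, and report exclusions by line and group. For any flat ratio, I'll look at whether the virgins are high or the mated females low. Suspect lines get retested, both groups, under the original conditions and with Nipagin doubled to 3 g/L, solvent matched and food changed every two days. That's only a starting dose, so I'll watch surfaces, survival and laying. A line earns the label only when its virgins are quiet on clean food and its confidence interval rules out a meaningful increase.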